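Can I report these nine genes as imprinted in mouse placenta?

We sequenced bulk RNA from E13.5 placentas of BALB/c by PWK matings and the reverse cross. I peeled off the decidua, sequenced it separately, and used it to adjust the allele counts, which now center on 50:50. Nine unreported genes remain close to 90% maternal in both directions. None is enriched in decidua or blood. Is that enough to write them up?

The maternal cells that stick to a placenta come from a narrow layer touching trophoblast, whose transcripts are diluted in whole decidua. Their genes can therefore pass your filters and stay maternal in both crosses while the overall ratio looks perfect. Locate all nine transcripts by in situ hybridization. Signal in bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast also stains. Then measure alleles in cultured trophoblast or cells of verified fetal genotype. Meanwhile, leave the nine off your imprinted list and report maternal tissue bias with trophoblast allele usage unresolved.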